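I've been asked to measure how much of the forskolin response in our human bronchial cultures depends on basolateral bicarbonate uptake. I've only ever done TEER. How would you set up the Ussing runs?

I'd compare forskolin-stimulated short-circuit current in matched inserts with and without basolateral S0859, a sodium bicarbonate cotransport inhibitor, then check the result in bicarbonate-free buffer. Aim for three or four inserts per condition from at least three donors.

1. Make Krebs containing (in mM) 115 NaCl, 25 NaHCO₃, 2.4 K₂HPO₄, 0.4 KH₂PO₄, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose. Keep it at 37 °C, gassed with 95% O₂/5% CO₂ for pH 7.4.
2. With a blank insert mounted, zero the electrode offset and compensate for fluid resistance. Clear any bubbles from the electrode tips, as these often cause unstable traces.
3. Mount cultures with similar TEER and fill both sides equally. Clamp to 0 mV, pulse a few millivolts every 30 seconds to follow resistance, and allow 20 minutes to settle.
4. Add 100 µM amiloride apically to block sodium absorption.
5. Add 30 µM S0859 or matched DMSO basolaterally and wait 15 minutes.
6. Add 10 µM forskolin to both sides and wait for a plateau, usually 10 to 15 minutes.
7. Add 100 µM bumetanide basolaterally to block chloride uptake through NKCC1. Once the current settles, finish with 10 to 20 µM apical CFTRinh-172.

Measure each response as the plateau minus the current just before forskolin, in µA/cm². The S0859-sensitive fraction is one minus the ratio of treated to vehicle responses, calculated per donor.

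S0859 has other targets, hence the bicarbonate-free check. Replace bicarbonate with sodium gluconate plus 10 mM HEPES at pH 7.4, and gas with oxygen. S0859 should lose most of its effect. A further group with 100 µM acetazolamide tests for bicarbonate made inside the cells.

If inserts are scarce, add S0859 at the forskolin plateau instead, correcting for rundown with a few vehicle runs. It can cause a small, brief rise before the current falls, so wait for the new plateau. Practise on spares first, and use 1,000-fold stocks to keep addition artefacts small.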